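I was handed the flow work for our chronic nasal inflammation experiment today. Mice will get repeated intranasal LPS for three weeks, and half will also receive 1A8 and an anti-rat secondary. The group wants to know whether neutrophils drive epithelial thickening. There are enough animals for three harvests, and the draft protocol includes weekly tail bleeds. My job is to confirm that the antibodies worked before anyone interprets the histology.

I should count Siglec-F+ and Siglec-F− nasal neutrophils separately at every harvest. The treatment can hold the former down for weeks while affecting the latter inconsistently, and what the histology means depends on which cells were missing.

Suppose the positive cells made up 40% of neutrophils and fell by 95%, while the others fell by 10%. I would report a 44% overall loss and call it a failure, although one population had almost vanished. Tail bleeds cannot settle this, because the Siglec-F+ cells sit almost entirely outside vessels.

Here is what I need to do.

1. I will collect noses on days 7, 14 and 21 from treated mice and LPS-exposed isotype controls, adding naive mice for a baseline. If LPS reaches the lungs, I will process them separately.
2. Shortly before euthanasia, I will inject fluorescent anti-CD45 intravenously to mark circulating cells.
3. I will stain surface markers, then fix, permeabilise and stain Ly6G, since 1A8 will be covering the surface epitope. Siglec-F and CD11c stay out of my dump channel.
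4. I will gate live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes and split them against a Siglec-F fluorescence-minus-one control. Eosinophils will be Siglec-F+ but Ly6G−.
5. In controls, I will check that the positive subset has more CXCR2, CD11c and CD49d and less CD62L.
6. I will report frequencies, absolute counts and totals. Each subset gets its own depletion estimate per tissue and day, 100 × (1 − mean treated count / mean matched control count), with a confidence interval and its own pass or fail.

If thickening is unchanged, I cannot clear a subset that survived. If it lessens, the lost subset is implicated, though perhaps not alone, because 1A8 targets both. Support for uneven depletion is thin and mixed, and its mechanism is unknown, so my counts must show whether it happens with LPS.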